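## The tandem reporter leaves RFP-GFP joined

In NH4Cl-treated Dictyostelium expressing RFP-GFP-ATG8a, the cleavage product on a Western blot is joined RFP-GFP, with no detectable free GFP or RFP. Cells lacking ATG12, ATG16 or both produce less RFP-GFP than wild type. Scoring free GFP, the usual autophagy readout, would therefore give no signal in any lane and hide this difference. Score RFP-GFP instead.

The likely explanation is that autolysosomes remove ATG8a while the fluorophore pair resists digestion. Live imaging agrees: the mutants have a smaller share of autolysosomes, though they still form some. However, clipping outside lysosomes or during lysis remains possible and, if dominant, would make the band a poor measure of autophagy. The mutants could then yield less because reporter expression or other proteolysis differs, and their proteasomal activity is indeed lower.

## Scoring the joined band

1. Before lysis, treat wild-type, test and known autophagy-deficient cells with 100 mM NH4Cl twice, for two hours each. This regimen is workable, though not shown to be better than others.

2. Keep the whole 20–100 kDa range on the blot. Calculated sizes are about 70 kDa for the full reporter, 54 kDa for RFP-GFP and 26 kDa for free GFP. Adjust these for your linkers.

3. Identify the bands. Probing for GFP, RFP and ATG8a is one workable way. The full reporter should react with all three antibodies, and RFP-GFP with the first two.

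4. Compare RFP-GFP between identically treated strains. A suggested, unvalidated relative index is RFP-GFP / (RFP-GFP + full-length reporter), measured on the anti-GFP blot.

## Checking another construct or treatment

This pattern is known for one mRFPmars-GFP-ATG8a construct in AX2 cells and derived knockouts under the regimen above. It isn't established for other linkers, fluorophores, treatments, organisms or more sensitive detection.

In another system, compare wild type and a known autophagy mutant with similar reporter expression, each with and without NH4Cl. Lyse directly in hot SDS buffer and probe for GFP and RFP, with a loading control. A fragment passes if it reproducibly rises with NH4Cl, more in wild type than in the mutant. This shows which fragment, if any, responds like an autophagy readout, but not where cleavage occurs.

## Choosing the fragment

A GFP-only reporter cannot form the pair, so free GFP is the right readout once controls show that it depends on autophagy. With the tandem construct and conditions described here, score RFP-GFP. With any other tandem setup, score whichever fragment passes the check, including free GFP. If neither passes, use imaging or another flux assay.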